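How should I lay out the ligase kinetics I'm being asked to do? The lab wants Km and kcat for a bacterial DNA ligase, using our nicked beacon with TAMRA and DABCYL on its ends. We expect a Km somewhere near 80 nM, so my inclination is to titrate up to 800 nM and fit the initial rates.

Going to ten times Km could mislead me. I should be ready for lags and dropping rates from around 300 nM beacon, which would bias both constants low. That threshold comes from a single ligase–beacon pairing, so my own traces will set the cutoff.

Before fitting any Ki, I'll test a downturn by gel, comparing early amounts of product from quencher-free substrate. If those don't drop, I'll fit only beneath the affected concentrations. If I can't check, I'll use about 10–225 nM, exclude concentrations that lag, and quote apparent Km and kcat.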